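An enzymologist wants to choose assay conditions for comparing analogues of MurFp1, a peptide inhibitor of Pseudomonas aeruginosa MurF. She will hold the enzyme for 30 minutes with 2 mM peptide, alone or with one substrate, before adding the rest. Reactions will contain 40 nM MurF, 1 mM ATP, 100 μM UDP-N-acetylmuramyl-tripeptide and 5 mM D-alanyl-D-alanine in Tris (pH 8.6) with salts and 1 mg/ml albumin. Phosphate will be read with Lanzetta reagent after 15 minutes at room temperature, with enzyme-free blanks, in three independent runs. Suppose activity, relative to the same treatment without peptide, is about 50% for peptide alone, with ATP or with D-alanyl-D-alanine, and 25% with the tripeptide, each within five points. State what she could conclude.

If these conditions later misranked your analogues despite clean blanks, the likeliest culprit would be the single endpoint. Exhausting 100 μM tripeptide with 40 nM MurF in 15 minutes takes only about three turnovers per second, which is plausible, and a plateau in the control would understate inhibition. However, every reaction has the same final substrate concentrations, so depletion would tend to compress the differences and is unlikely to create one specific to tripeptide.

Another possibility is that tripeptide stabilises MurF during the wait. Your matched peptide-free treatment divides out that effect, along with any phosphate contribution removed by the blanks, so it is a poor explanation for a twofold change in relative activity.

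You can conclude that preincubation with tripeptide strengthens inhibition, from about 50% to 75%, whereas ATP and D-alanyl-D-alanine make no detectable difference. This fits a slowly established interaction favoured by tripeptide-bound enzyme, although it does not establish a binding site or an uncompetitive mechanism. The 30-minute tripeptide preincubation is a sensible condition for comparing analogues, with matched controls and a reading time within the linear range.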